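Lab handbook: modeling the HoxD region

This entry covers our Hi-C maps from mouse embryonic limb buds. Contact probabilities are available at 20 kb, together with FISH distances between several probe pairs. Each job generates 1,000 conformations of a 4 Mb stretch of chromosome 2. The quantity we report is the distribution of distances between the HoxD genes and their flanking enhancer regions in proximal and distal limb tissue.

Rare interchromosomal contacts must be retained when a whole-genome model is used to locate chromatin within the nucleus, because collectively they position the chromosomes. These jobs contain one segment of one chromosome and report only internal distances. There is no interchromosomal cutoff to lower, so follow the ordinary procedure.

1. Extract the region from the normalized map and mask poorly covered bins, since their probabilities are unreliable. Keep the enhancers well inside the boundaries to limit end effects.

2. Apply the usual intrachromosomal cutoff to both tissues. Matching settings prevent processing differences from masquerading as biology.

3. Fit stronger contacts before weaker ones, alternating assignment and optimization until convergence. This lets different conformations carry different contacts.

4. Repeat from fresh starting coordinates, so that tissue differences can be judged against variation between jobs.

5. Compare the models with the unfitted FISH distances, because agreement with the input alone does not demonstrate accuracy.

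6. Report the gene-to-enhancer distributions. They describe local folding, which is what these models were built to measure.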